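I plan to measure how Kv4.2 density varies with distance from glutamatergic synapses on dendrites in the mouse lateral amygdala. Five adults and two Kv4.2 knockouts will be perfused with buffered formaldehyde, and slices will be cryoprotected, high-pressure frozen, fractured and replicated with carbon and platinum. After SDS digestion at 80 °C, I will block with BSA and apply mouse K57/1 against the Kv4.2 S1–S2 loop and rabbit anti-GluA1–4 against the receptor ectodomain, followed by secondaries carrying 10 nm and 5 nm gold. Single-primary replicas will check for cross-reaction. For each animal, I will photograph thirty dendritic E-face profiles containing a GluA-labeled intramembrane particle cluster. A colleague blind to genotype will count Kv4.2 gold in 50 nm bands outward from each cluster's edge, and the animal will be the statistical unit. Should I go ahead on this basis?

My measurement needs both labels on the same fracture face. Do I have any grounds for expecting that beyond the positions of the two immunogens? I have not seen where either label falls in this preparation, and a protein can leave with either leaflet. If Kv4.2 gold lies on the other face, my photographs would never include it.

For K57/1 there is also a fact that had to be discovered by trying it, since reasoning would predict the reverse. In fixed rodent amygdala this antibody labels P-faces, even though the S1–S2 loop is considered extracellular. Support for that is narrow and the mechanism is unsettled, but I could end up reading flat background as uniform channel density.

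I will hold the cohort while I survey both faces in one wild type and one knockout. Provided the specific label is on the P-face, I will prepare matched complementary replicas, find GluA clusters on the E-face halves, and have my blinded colleague measure Kv4.2 density outward from the corresponding positions on their P-face partners.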